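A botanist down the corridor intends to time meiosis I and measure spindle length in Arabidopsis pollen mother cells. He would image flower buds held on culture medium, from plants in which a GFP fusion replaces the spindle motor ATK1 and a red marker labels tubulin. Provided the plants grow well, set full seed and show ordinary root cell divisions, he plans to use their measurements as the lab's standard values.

None of those checks measures a meiotic spindle. In fission yeast, putting 3×GFP on the motor Pkl1 leaves growth, spore counts and mitotic spindle dynamics looking normal, but extends meiosis I metaphase and reduces spindle length at that stage. Should his plant fusion act similarly, the lab's standards would carry the error into every later comparison.

He needs sibling plants with native ATK1 and the same red tubulin. He should image about 20 meiotic cells per genotype, from several plants, under identical medium and temperature conditions. The key step is to compare length and duration for assembly, metaphase and anaphase one at a time. He should also note collapses and stray microtubules, scoring nearer 100 cells if infrequent faults matter. If only the fusion line is abnormal, the first thing to try is another tag, or he can keep only the matching phases.

He asks, "Can I count on a new tag to fix it? What if that one is off too?"

No, a replacement is untried until it passes the same comparison. If it fails, take the standard values from plants with native ATK1, and follow the fusion only in phases where the two agree.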